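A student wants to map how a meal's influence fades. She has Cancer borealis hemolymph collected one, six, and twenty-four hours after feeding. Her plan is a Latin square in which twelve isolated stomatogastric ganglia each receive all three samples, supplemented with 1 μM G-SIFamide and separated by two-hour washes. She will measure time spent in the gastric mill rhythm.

**What will happen in rounds two and three?**
Gastric mill rhythms will mostly vanish, because the first mixture desensitizes the circuit for hours. Rotating the order spreads this loss across samples, shrinking their differences.

**Would renewed pyloric acceleration prove that washing worked?**
No. That response persists in desensitized ganglia.

**How should she proceed?**
She should randomly allocate one sample to each ganglion, apply the mixture once, and compare independent groups, adding ganglia if possible. She should recognize the rhythm by inferior cardiac bursts lasting a second or more, without demanding lateral gastric/dorsal gastric alternation.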